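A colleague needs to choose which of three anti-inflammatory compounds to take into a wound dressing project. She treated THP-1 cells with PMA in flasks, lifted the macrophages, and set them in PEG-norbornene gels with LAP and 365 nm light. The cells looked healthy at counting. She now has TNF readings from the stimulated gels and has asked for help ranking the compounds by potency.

Before ranking anything, she should stain the gels for live and dead cells. Macrophages differentiated on plastic can survive radical photopolymerization poorly, even under conditions that monocytes tolerate, so low TNF might reflect dead cells rather than drug action. For the repeat, she should encapsulate untreated suspension monocytes, differentiate them inside the gels with 200 nM PMA for 72 hours, and wash before dosing. She can then rank by TNF per viable cell. Results vary between labs, so she should first compare survival with both orders in a few gels.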